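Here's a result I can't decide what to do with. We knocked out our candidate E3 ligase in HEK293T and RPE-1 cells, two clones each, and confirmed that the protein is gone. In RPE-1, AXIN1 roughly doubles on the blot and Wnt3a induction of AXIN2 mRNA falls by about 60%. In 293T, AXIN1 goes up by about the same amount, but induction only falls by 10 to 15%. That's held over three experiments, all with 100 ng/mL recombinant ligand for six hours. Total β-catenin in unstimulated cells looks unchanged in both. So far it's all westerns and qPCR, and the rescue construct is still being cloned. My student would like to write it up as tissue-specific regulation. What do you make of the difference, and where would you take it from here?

I wouldn't call it tissue-specific, because two cell lines differ in much more than origin. One good candidate is that 100 ng/mL Wnt3a saturates the 293T response and hides a shift in sensitivity. The other is that the extra AXIN1 in 293T isn't functional. These cells express adenoviral E1B-55K, which can sequester AXIN1 and APC in a juxtanuclear aggregate, so total AXIN1 could double with little change in the active pool. This may not happen in every stock, and whether the trapped AXIN1 is active is unknown.

Both can be tested while you clone. Titrate Wnt3a from about 5 to 200 ng/mL in both backgrounds, reading AXIN2 at three and six hours. A defect appearing at low doses would support saturation. Meanwhile, co-stain AXIN1 and E1B-55K in parental and knockout 293T, and ask whether the extra signal lands in an aggregate. If so, see whether E1B-55K knockdown strengthens the knockout phenotype. Knock it down in parental cells too, since that alone can lower the Wnt response.

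Compare basal and induced AXIN2 separately, since fold changes can mislead, and blot cytosolic β-catenin, because the junctional pool dominates the total.

The RPE-1 result is the one I'd build the paper on. Rescue it with wild-type and catalytically dead ligase, check that partial AXIN1 knockdown restores induction, and repeat in another Wnt-responsive line without E1B, such as U2OS. A tissue claim would need primary cells or organoids.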